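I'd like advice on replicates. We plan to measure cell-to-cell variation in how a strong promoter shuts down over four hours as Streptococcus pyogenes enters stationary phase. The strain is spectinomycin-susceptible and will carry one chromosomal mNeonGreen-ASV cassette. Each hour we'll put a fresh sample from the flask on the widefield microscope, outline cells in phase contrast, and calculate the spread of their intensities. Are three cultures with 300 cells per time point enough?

Photobleaching is the usual worry in a time course, but it can't accumulate when every sample is fresh.

What matters more is that your statistic comes from a deliberately depleted signal. Making a reporter responsive costs brightness, sometimes much more than its lifetime suggests, and close to the detection limit the spread is mostly background and camera noise. Replication only measures that noise more precisely.

Phase contrast would give you 300 tidy outlines, each with a number attached, so the analysis would run happily. Real differences between cells would be buried, and you could conclude that they all behave alike.

In S. pyogenes, ASV takes single-copy mNeonGreen down to near invisibility by widefield, for reasons not yet understood. Rebuild with the native ssrA tag's last three residues changed to LDD. That variant is often used as a stable control, but here it is only slightly dimmer than untagged protein and loses about half its signal in three hours without translation.

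Run a pilot in RPMI-based defined medium at 100× and about 300 ms, checking that growing cells stand well clear of a promoterless strain with the same integration site. At arrest, treat a portion with 100 µg/mL spectinomycin to see the spread when synthesis has stopped. Use the variation in those LDD data to set your numbers of cells and cultures.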